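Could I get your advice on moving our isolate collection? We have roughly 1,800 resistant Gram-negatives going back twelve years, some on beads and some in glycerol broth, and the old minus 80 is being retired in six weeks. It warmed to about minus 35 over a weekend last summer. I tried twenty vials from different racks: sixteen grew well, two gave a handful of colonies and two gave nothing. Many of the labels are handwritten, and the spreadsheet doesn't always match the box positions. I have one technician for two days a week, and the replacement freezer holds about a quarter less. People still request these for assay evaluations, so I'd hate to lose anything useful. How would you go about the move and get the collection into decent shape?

I'd move the collection first and revive it selectively afterwards. Twelve technician days will cover an inventory and transfer, but nowhere near 1,800 subcultures.

Check capacity now, because 100-place boxes in place of 81-place ones, with the gaps closed, may recover most of the lost space. Then rank isolates from the spreadsheet, putting published, sequenced, requested and rare ones first, and same-patient duplicates last.

Once the new freezer is stable and alarmed, work one box at a time on dry ice, photographing labels and recording actual positions. Allow about eight days. Put doubtful identities in quarantine boxes, and borrow overflow space rather than discarding in a hurry.

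Spend the remaining days on the most valuable 50 to 100, starting with any poor growers, since your sample suggests most are alive but some are declining. Use blood agar, and try a bead or scraping in tryptic soy broth for 48 hours before declaring anything dead. Confirm identity by MALDI and check the key resistance, because plasmids can be lost. Refreeze a sweep of pure growth in 15 to 20% glycerol as barcoded master and working vials, ideally in separate freezers.

The rest can be checked and restocked as people request them. If something irreplaceable has died, ask previous recipients, who may still have it.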